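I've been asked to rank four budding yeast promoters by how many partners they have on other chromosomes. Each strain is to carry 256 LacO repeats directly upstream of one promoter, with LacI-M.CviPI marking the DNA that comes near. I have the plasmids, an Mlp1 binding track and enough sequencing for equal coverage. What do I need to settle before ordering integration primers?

First I need each insertion's distance to the nearest Mlp1 peak, looking both ways, because those peaks locate pore attachments. An array within about 3 kb of one finds several-fold to more than tenfold fewer long-distance contacts than an array 6–9 kb away. Putting every array directly upstream sounds consistent, but my ranking could largely reflect spacing from the pore site. Similar local counts wouldn't reassure me, since those stay fairly steady either way.

For a broad comparison of the pore-associated loci, I'll choose insertions about 6–9 kb from their nearest peaks, making sure that leaving one peak doesn't bring me up against another. Any site already farther out can stay. All strains will get two hours with 2 nM β-estradiol.

This changes what I can claim. A relocated array reports on its new position, and many of its contacts will be pore-associated regions shared with unrelated viewpoints. I can't credit those to the promoter. Locus and cell state can affect counts too, so I'll keep growth conditions alike.

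My table will compare insertion positions, with the distance to Mlp1 printed beside every count.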